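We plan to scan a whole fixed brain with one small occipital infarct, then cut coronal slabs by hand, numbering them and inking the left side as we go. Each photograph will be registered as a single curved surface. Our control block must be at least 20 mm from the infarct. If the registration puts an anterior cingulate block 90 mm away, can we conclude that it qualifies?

Best answer: People will warn you about shuffled or flipped slabs, but your numbering and ink cover that.

The subtler issue is that you specify the geometry in advance, and a wrongly specified geometry biases the coordinates fitted within it. The hemispheres probably shear a little during cutting, so a surface spanning both can put midline tissue at the wrong depth. That may well happen to your cingulate block, and it would matter if you were matching histology to individual voxels.

To change your answer, however, the error would have to consume a margin of 70 mm. These displacements run to several millimetres, about a tenth of that. Even with a full centimetre of error toward the infarct, the block would still be four times as far away as you require.

So yes, it would qualify. Run the single-surface registration and use the block as your control.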